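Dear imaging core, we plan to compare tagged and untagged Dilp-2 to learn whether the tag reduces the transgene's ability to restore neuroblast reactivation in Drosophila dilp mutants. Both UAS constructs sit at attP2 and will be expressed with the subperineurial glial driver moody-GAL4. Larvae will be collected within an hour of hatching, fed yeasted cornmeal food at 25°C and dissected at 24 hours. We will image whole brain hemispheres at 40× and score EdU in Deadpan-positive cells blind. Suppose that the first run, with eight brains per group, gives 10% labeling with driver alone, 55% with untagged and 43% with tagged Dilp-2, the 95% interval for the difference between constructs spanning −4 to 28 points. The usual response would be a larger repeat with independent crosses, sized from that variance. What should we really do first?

EdU in a Deadpan-positive cell records DNA synthesis during labeling, which need not mean exit from quiescence. The four mushroom body neuroblasts and one lateral neuroblast in each hemisphere keep cycling after hatching and would label without any rescue. Among a typical hundred or so central brain neuroblasts, however, they could explain only part of the 10% background, and they contribute equally with either construct. Mature intermediate progenitors also express Deadpan, but they should be scarce at 24 hours and arise only after their parent neuroblasts resume dividing. Neither population plausibly accounts for labeling of 43% or 55%.

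A real defect could be hidden if both constructs drove every responsive neuroblast into S phase. With untagged labeling at 55%, nothing suggests such a ceiling, and there is ample room to detect a fall toward 10%. Overexpression might compensate for a modest loss of potency per molecule, but the question concerns rescue by the transgene. For the same reason, reduced peptide abundance or secretion caused by the tag would be part of the effect being measured, so it need not be investigated first.

Lower labeling could also reflect younger or underfed larvae, since reactivation depends on time spent feeding. Collection within an hour of hatching, common food and a fixed temperature leave little scope for a systematic difference. The shared landing site and driver remove position effects as an explanation, while blind scoring of whole hemispheres guards against selective counting. Chance variation among brains and vials remains, and independent crosses address it directly.

The observed gap is 12 points, with an interval compatible with both no impairment and loss of more than half the 45-point rescue. That interval implies a standard deviation of about 15 points among brains. Detecting a true 12-point gap with 80% power at a two-sided 5% level would take roughly 25 brains per construct, and more if crosses differ or a smaller loss matters.

With high confidence, the limitation is precision and the usual response is right. The next step is the larger repeat with independent crosses, sized from that variance, using the same protocol.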